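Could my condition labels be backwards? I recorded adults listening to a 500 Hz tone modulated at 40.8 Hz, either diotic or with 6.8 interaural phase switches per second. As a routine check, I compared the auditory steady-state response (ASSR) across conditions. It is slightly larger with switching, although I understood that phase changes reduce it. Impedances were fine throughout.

That result is no reason to doubt your labels. Brief suppression follows isolated changes, but with periodic switching at your settings, a modest increase is expected.

The likely contributor is the switching response's sixth harmonic, which sits at precisely 40.8 Hz. It combines with the ASSR according to their relative phase, and can raise the total without any change in recording quality.

To investigate, use epochs spanning whole switching cycles, such as five seconds, and average their complex spectra. Measure 34.0 and 47.6 Hz in each condition. If switching produces peaks there roughly as big as your ASSR difference, overlap is plausible. This is not proof, since a rhythmically fluctuating ASSR would also create them, and you cannot correct for it by subtracting magnitudes. Report the diotic ASSR as your envelope measure, and demonstrate quality with nonharmonic noise levels and the proportion of rejected epochs.

The best fix is to modulate at 81.6 Hz next time. The series has mostly faded by its twelfth harmonic, so the ASSRs should agree more closely.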